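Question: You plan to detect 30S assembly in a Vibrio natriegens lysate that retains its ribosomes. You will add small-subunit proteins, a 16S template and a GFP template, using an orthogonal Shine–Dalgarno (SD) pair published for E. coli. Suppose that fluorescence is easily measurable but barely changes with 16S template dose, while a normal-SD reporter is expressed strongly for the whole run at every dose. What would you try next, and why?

Model answer: Exhaustion of the lysate is the obvious suspect, but sustained expression of the normal reporter argues against it. More telling is that the assay asks an abundant resident to overlook something meant for a scarce addition. If the resident responds even slightly, it sets a floor beneath the measurement, and changes in the addition can be lost against that floor.

The residents here are the lysate's ribosomes. Their reading of the GFP message would explain a clear signal that ignores 16S dose. Real assembly could be hidden, and effort wasted on optimising it with an assay unable to show improvement.

This remains a hypothesis for Vibrio. In the purified E. coli PURE system, laboratories obtain inconsistent results, from no detectable leak to about 10% of normal expression, so a published pair needs testing wherever it is used. I would omit the 16S template and measure the orthogonal reporter, the normal reporter and a reporter-free blank. Persistent orthogonal fluorescence above the blank would indicate leak, and the ratio between reporters would give its size.

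If leak is confirmed, one option is to put the complement of the standard strong SD on GFP and the complement of the native anti-SD on the new 16S. I would preserve spacing and supply bS1, on which this pair depends strongly in E. coli. In PURE the design can lower leak to background, about 2%. The new subunits may read lysate messages, since detection only demands that native ribosomes ignore GFP. A pyrimidine-rich site is not automatically silent, so I would repeat the test and adopt the redesign only if leak falls and the ratio of signal with and without 16S rises.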